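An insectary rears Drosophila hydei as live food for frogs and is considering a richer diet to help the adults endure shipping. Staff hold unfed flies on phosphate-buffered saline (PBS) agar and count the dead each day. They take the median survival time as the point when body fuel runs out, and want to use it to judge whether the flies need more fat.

**1. How do these survival times arise?**

They reflect both stored fuel and tolerance of the medium. On PBS, D. melanogaster can die days earlier than its reserves dictate.

**2. What should staff change?**

They should prepare 2% agar with just the salts, trace metals and buffer from the published holidic fly diet, which prolongs survival in that species.

**3. How can they check this for D. hydei?**

The limited evidence may not transfer, so they should compare PBS with this medium, including a calorie-free version without acetic acid. Longer survival without calories would show that PBS understated endurance.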